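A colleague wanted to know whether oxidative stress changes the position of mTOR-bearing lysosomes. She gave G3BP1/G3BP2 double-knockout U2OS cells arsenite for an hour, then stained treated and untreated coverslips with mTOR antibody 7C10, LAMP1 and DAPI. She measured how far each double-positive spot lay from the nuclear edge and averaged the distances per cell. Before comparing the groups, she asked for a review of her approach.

An mTOR image arises from whichever molecules the antibody can bind. When arsenite produces stress granules, 7C10 shows the lysosomal pool but can miss the granule pool, which needs another antibody, such as sc-1549-R, on a matched coverslip.

Her cells lack both G3BP proteins and do not assemble granules in response to arsenite. That hidden pool is therefore not a concern, and her single antibody is appropriate. She should compare the distances as planned, using consistent spot detection and treating independent cultures as the replicates.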